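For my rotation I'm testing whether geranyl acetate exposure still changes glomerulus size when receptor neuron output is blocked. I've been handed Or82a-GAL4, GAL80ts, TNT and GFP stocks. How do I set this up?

Build flies carrying Or82a-GAL4, tub-GAL80ts, UAS-TNT and UAS-GFP, then compare the volume of their target glomerulus, VA6, after odor or solvent exposure. Check which chromosomes the insertions are on, make balanced GAL4 plus GFP and TNT plus GAL80ts stocks, and cross them at 17°C. Run a parallel cross with inactive TNT, or without TNT, to give four groups.

Collect adults of one sex, keep them at 17°C for about eight days, then shift everyone to 27.5°C. TNT can damage these axons and distort the volume, especially in younger flies or with warmer induction, and VA6 still grows with odor at this age. From the shift, give four days of 1% geranyl acetate in paraffin oil, in a perforated tube refreshed daily, housing oil-only controls separately. While building stocks, confirm that the exposure changes VA6 in controls on this schedule.

Dissect around day 12, stain for GFP and nc82, and measure 10 to 15 brains per group blind, outlining VA6 from nc82. Test the interaction between genotype and odor.

Even mild induction may cause some damage, so pilot the TNT flies on oil at two and four days. If you see beading or debris, use older flies, lower the temperature or shorten the induction. Mild induction could also leave some transmission, so if the odor effect survives TNT, confirm the block with projection neuron recordings before concluding that output is dispensable.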